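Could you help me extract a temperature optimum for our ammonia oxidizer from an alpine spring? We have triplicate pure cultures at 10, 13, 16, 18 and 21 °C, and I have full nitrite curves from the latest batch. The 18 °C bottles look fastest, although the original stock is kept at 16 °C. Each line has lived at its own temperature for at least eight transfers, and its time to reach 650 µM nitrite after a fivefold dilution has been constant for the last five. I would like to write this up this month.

You can get the optimum from the curves you have. A fast batch can mislead when a cold-adapted organism has only recently been warmed, because it may then slow over successive transfers. Your lines have each spent at least eight transfers at their test temperatures, and their pace has been constant for five. These are already sustained rates, so go ahead with the ordinary analysis.

1. Plot ln(nitrite) against time for every bottle, including the measured starting concentration.
2. Fit a straight line to the exponential segment, leaving out any lag and the plateau. The slope estimates the specific growth rate, and ln(2) divided by that slope gives the doubling time.
3. Plot the mean rate and its spread against temperature.
4. Report 18 °C as the optimum among those tested if the fits confirm its lead. If a neighbor is indistinguishable, give a range.

Include the transfer history in your methods. Since the 21 °C line also grows steadily, say that the upper limit was not reached. You need no further passages before writing.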